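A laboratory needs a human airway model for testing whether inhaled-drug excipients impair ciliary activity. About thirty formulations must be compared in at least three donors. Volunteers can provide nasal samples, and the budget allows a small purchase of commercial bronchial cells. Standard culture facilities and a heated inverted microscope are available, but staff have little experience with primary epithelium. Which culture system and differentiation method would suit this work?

Use air-liquid interface cultures on inserts with a commercial medium system, such as PneumaCult-Ex Plus followed by PneumaCult-ALI. Formulations can then be applied to the ciliated surface and washed off, as inhaled exposure requires. Learn the method on one bronchial lot certified for differentiation, then screen three nasal donors and confirm the main findings in the bronchial cells.

Expand consented nasal brushings, bank early and use passages 2 to 3. Seed about 50,000 to 100,000 cells per collagen-coated, transparent 6.5 mm insert with 0.4 µm pores. Airlift at confluence, feed basally three times weekly, wash off mucus weekly once it appears, and allow four to six weeks.

Thirty formulations in triplicate need about 100 inserts per donor including controls, so stagger batches. Record baseline beating, apply 10 to 20 µl, and repeat at about 30 minutes, two hours and after overnight recovery. Film five fields at 37°C and at least 120 fps, measuring frequency and actively beating area, since frequency alone misses stopped cilia. Include vehicle and benzalkonium chloride controls, check pH and osmolality, and measure LDH release.

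If insert costs are prohibitive, screen with apical-out organoids in suspension and confirm on inserts, accepting less realistic dosing. If differentiation proves unreliable, fresh nasal brushings allow same-day acute testing, while ready-differentiated tissues are easiest if extra funding appears.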